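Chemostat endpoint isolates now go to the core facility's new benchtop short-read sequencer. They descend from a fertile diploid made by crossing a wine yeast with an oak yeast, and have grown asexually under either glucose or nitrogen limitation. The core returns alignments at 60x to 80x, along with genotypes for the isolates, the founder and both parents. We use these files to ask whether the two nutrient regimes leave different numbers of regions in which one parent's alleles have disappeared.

Begin with a minimum of ten SNPs per region, and test that minimum against spores before comparing regimes. Taking the core's calls at face value can overcount loss of heterozygosity, because even a small error rate across tens of thousands of markers matters when true events are few.

1. Retain sites that are heterozygous in the founder and callable in every isolate. This gives each isolate the same opportunity to show a change.
2. Locate uninterrupted runs homozygous for one parent, and examine their coverage. A drop suggests deletion or chromosome loss, although ordinary coverage does not validate the genotype.
3. Apply the minimum before joining nearby runs. Close SNPs share reads and alignment mistakes, even after unique mapping and indel realignment, so runs of two or three deserve particular doubt. Label everything below ten as unconfirmed, give it no mechanism, and omit it from totals.
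4. Sporulate several of these isolates and sequence all four members of one tetrad apiece. This is the decisive check, since haploid calls are more dependable. A true region gives 4:0 segregation. A 2:2 pattern, or an occasional 3:1 from meiotic conversion, means the isolate was heterozygous.
5. Sort tested regions, including the short ones, by SNP count, and compute the fraction contradicted in each class. Set the final minimum at the lowest count for which that class and all higher ones are clean. Ten has limited support and may not transfer to a new instrument or caller.
6. Record how much testing supports the choice. With no failures among n independent regions, the 95% upper bound on error is about 3/n.
7. Use that minimum for all comparably sequenced isolates, including poor sporulators, so that both regimes face one standard. Confirm any important shorter region by spores or Sanger sequencing and report it separately.
8. Show the comparison at several cutoffs, because filtering also discards real short events.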